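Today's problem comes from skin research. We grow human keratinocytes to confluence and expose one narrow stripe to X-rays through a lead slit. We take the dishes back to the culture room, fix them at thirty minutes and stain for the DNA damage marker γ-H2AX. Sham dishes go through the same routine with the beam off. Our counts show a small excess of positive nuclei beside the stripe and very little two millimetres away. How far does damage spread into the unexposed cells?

Before you answer, think about that walk to the culture room. You might expect sloshing to deliver the signal farther. But cells appear to regenerate it, each releasing messengers such as ATP that prompt its neighbours to do likewise. Those messengers collect in the still liquid just above the sheet. Carrying the dish probably mixes them away and weakens the relay, even millimetres from the stripe. Our counts are therefore probable underestimates. Will the shams rescue us? No, because they had no radiation-induced signal to lose.

So repeat the exposure, keeping some dishes warm and motionless, in the same medium, until fixation. Carry others as before. Give each group its own shams, and fix everything at thirty minutes. At each distance, calculate 100 × positive nuclei / total nuclei and subtract the matching sham percentage. Read the reach from the stationary dishes. Stationary excess minus carried excess, over a band chosen beforehand, estimates what the walk cost.

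You need that comparison because the evidence is thin, dilution is an inference, and keratinocytes may behave differently.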